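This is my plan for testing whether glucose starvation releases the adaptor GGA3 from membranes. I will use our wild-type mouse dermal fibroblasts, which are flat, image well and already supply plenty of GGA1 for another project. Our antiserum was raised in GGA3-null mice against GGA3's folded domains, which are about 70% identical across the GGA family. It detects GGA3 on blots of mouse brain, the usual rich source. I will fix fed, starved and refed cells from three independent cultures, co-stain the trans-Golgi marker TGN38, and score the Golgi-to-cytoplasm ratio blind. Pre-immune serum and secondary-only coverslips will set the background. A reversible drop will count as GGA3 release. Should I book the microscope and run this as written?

Blind scoring, independent cultures and refeeding make this a sound test of whether the stained material leaves the Golgi. Calling that material GGA3 requires the antiserum to be seeing GGA3 in fixed fibroblasts, and the only evidence so far comes from denatured protein in a much richer tissue.

The strongest rival account is that these cells contain little GGA3 and the serum reports their plentiful GGA1. Folded domains with 70% identity could share surface epitopes. GGA1 is also known to occupy the trans-Golgi through Arf-dependent recruitment, so it could plausibly leave during starvation and return on feeding. The wrong protein would then produce exactly the hoped-for result. Neither pre-immune serum nor secondary-only coverslips would reveal this, because both lack the antibodies induced by immunisation.

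The null host offers some reassurance. Those mice still make GGA1 and GGA2, so tolerance should favour epitopes unique to GGA3. However, B-cell tolerance to intracellular proteins is often incomplete, and foreign parts of GGA3 can recruit T-cell help for responses to shared surfaces. Even a minor cross-reactive component could dominate where GGA1 greatly outnumbers GGA3. The brain blot does not test that situation, and a fibroblast blot would still miss antibodies that recognise only folded protein.

Other objections carry less weight. Golgi dispersal could lower the ratio, but the TGN38 channel would show it. Endogenous mouse immunoglobulin should be negligible in cultured fibroblasts and is already covered by the secondary-only control.

The serum may well be specific, but misidentification is a substantial risk that no outcome of the present design would expose. The full booking should wait for one staining comparison between fed wild-type and GGA3-null dermal fibroblasts, ideally from the colony used for immunisation, with identical fixation and imaging. If Golgi staining disappears in the null cells, the experiment can run unchanged. If it persists, or wild-type cells show none, this serum cannot establish GGA3 release in these fibroblasts.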